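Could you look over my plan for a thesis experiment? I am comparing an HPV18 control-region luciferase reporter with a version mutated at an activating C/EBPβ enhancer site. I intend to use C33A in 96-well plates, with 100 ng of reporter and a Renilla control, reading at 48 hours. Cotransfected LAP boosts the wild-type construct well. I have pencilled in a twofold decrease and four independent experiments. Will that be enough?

Change the cells before settling the number. In C33A I would expect a ratio near 1, whereas HeLa may give about a fourfold decrease. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ, although that explanation is unproven. Your LAP boost could be indirect and does not show that the site is working.

Findings differ among groups, so start by testing both plasmids in C33A and HeLa together, with primary keratinocytes if you can get them. Include a proven activating-site mutant, and blot for BRM, BRG1, LAP and LIP. Use 25 to 200 ng of reporter against constant Renilla, and compare areas under the normalized curves within each host.

Where the site works, take the standard deviation s of the log2 ratios and your target log2 effect d, and run about 8(s/d)² + 2 experiments. If C33A stays flat while HeLa drops, confirm loss of binding by gel shift. Call C33A unaffected only if its 90% confidence interval fits within a margin chosen beforehand.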